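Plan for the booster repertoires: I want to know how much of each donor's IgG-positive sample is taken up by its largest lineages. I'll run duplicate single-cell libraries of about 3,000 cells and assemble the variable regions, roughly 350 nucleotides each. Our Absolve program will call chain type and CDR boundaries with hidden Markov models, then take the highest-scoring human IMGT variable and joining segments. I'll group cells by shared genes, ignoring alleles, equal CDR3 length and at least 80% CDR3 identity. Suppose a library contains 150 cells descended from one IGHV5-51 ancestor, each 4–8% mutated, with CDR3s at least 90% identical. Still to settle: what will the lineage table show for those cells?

At 4–8% mutation, each V segment carries roughly 12–24 changes, so could the best match switch genes and split the lineage? IGHV5-51 belongs to a very small family, and its nearest functional relative, IGHV5-10-1, differs at many positions. Mutations would have to convert about half of those particular sites to the relative's bases, which is very unlikely. An allele miscall is more plausible, but I ignore alleles. The shorter J segment might misplace an occasional cell, and 90% CDR3 identity comfortably clears my 80% cutoff.

The table should show one IGHV5-51 lineage of about 150 cells, or 5% of the library, with a similar share in the duplicate.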